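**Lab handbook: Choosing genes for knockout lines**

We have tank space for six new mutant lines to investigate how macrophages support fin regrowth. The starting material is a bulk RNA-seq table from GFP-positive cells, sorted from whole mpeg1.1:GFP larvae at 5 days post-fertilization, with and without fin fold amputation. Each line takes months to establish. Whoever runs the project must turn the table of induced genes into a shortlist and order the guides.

1. **Establish which cells express each candidate before ordering anything.** Metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe *mpeg1.1*, so they pass GFP and autofluorescence gates. Ranking by fold change could select a neutrophil gene simply because amputation brought more neutrophils into the tube. Obtain the evidence as follows.

2. **Cross in red *mfap4*, ideally with a third color for neutrophils.** This supplies separate evidence of identity, although it needs validating in our fish. An activation reporter such as *irg1/acod1* could miss half the responding macrophages.

3. **Digest on ice in cold trypsin.** Keep 1 µM actinomycin D in the digest and washes so that handling generates fewer false candidates.

4. **Sort live, non-autofluorescent, double-positive singlets lacking the neutrophil color.** Use nontransgenic, single-color and fluorescence-minus-one controls, because spillover can imitate a second label.

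5. **Compare double-positive, GFP-only and total GFP-positive cells by pilot qPCR.** Assay *epcam* (metaphocytes), *flt3* (dendritic-like), *eomesa* and *gata3* (NK-like), *mpx* (neutrophils) and *col1a2* (an unidentified population). All should drop in double-positives. Watch *flt3*, since related myeloid cells may share the red reporter.

6. **Count remaining contaminants by single-cell sequencing or in situ hybridization.** Inspect GFP-only cells for discarded macrophage subsets, which could hold good candidates. Then freeze the gates so replicates are comparable.

7. **Repeat the amputation comparison and inspect the libraries.** Several markers of one population climbing together, such as *mpx* and *lyz*, suggest contamination.

8. **Shortlist genes that remain induced in verified macrophages.** If no second reporter validates, rank from single-cell data, summing macrophage counts per biological replicate. The original table supports claims only about mpeg1.1-positive cells, which is a weak reason to spend months raising a mutant for a macrophage project.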